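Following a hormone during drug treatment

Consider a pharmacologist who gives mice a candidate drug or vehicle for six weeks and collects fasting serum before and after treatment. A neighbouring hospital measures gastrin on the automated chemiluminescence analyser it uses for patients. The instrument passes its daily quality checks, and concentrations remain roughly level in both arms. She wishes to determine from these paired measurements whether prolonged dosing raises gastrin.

A quick report of no drug effect would confuse an unchanged signal with an unchanged hormone. Clinical quality controls establish performance for human gastrin, and pairing cannot recover a rise that the assay fails to detect. Even a human ELISA published for mice can miss established hypergastrinaemia. The evidence concerns one kit, but an analyser also depends on antibodies and needs its own test.

The decisive step is to submit sera from several mice known to have high gastrin, together with matched normal sera. Acid-deficient mutants are suitable, as are mice under sustained, strong proton pump inhibition with verified acid suppression. Compute the ratio of geometric means, with a Welch interval on the log scale, and require approximately the expected elevation. Also check spike recovery and dilute a high serum into the normal range, remembering that neither alone proves recognition of the mouse hormone.

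If the controls separate properly, compare each animal's ln(after/before) between arms. If they overlap or their difference is greatly compressed, remeasure reserved aliquots with a radioimmunoassay validated in mice.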